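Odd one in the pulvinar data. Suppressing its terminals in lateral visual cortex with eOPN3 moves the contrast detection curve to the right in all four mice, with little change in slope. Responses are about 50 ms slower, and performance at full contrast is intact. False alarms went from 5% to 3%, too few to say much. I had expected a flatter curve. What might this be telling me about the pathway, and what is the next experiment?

My best bet is that the pathway sets contrast gain: without it, cortex responds as though the stimulus were weaker. That would shift the curve on a log contrast axis, slow responses and spare full contrast. Reduced response gain can look the same behaviourally, though, so a preserved slope doesn't exclude it.

The main rival is a more conservative criterion. A fall from 5% to 3% false alarms is about 0.24 z units, enough to matter if real. Meanwhile, replot reaction times against contrast. If the same rescaling aligns both hits and reaction times, that favours reduced effective contrast.

Next I'd interleave stimuli in the affected and unaffected hemifields, with 30 to 40% catch trials and rewards adjusted to bring false alarms to about 15%. A localised loss of d-prime supports a sensory role, whereas a shift on both sides with unchanged d-prime suggests criterion or engagement. Because eOPN3 recovers over minutes, use separate, counterbalanced sessions. Include fluorophore-only mice, since stray light can adapt the retina and produce this very shift.

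If sensitivity falls, record in lateral visual cortex during suppression. A rightward shift in neural contrast responses indicates contrast gain, while a lower ceiling indicates response gain or lost drive. If responses are unchanged, look at downstream readout.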